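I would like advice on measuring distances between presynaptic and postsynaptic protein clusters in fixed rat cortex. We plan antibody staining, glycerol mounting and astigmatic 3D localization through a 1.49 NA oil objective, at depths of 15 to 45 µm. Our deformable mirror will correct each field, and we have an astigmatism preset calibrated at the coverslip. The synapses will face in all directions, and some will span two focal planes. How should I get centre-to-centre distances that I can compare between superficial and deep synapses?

Change the acquisition first, because each distance, √(Δx² + Δy² + Δz²), depends on z. Tens of micrometres into this preparation, a fixed preset loses z encoding even after correction. Clusters can look crisp laterally while their heights are poorly determined and the planes will not join. Your comparison would confuse optics with anatomy, especially for pairs stacked along z. A deep recalibration can remove bias, but it cannot steepen the flattened response.

1. Keep the adaptive correction in every field.
2. Simulate the point spread function at each planned depth for your optics and buffer. As a first model to adjust, include the index mismatch and subtract only the modes your mirror corrects.
3. Choose the astigmatism amplitude that keeps the curve of x-minus-y width against z the same as near the coverslip. Deeper fields will need more.
4. Acquire with those amplitudes added to the correction.

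This restores encoding, though it does not by itself certify absolute axial accuracy. Merge the planes, find the cluster centres and calculate your distances from that volume.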